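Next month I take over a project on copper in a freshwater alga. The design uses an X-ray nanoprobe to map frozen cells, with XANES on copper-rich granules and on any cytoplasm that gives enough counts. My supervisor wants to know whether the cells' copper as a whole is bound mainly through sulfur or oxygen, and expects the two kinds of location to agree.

Choosing cytoplasm for its count rate could leave out a lot of thinly spread copper. Agreement with the granules would then say little about the whole cell. Zinc-rich spinach leaves can give similar point spectra while hotspots and ground tissue suggest different ligands, although missed dilute metal is only one possible cause. For copper in algae, I take that as a reason to check.

I'll place my points on a representative map's intensity histogram, allowing for thickness. The background-subtracted counts in the sampled range, divided by the map total, give the covered share, w. Assuming my fits represent that range, a sulfur-bound fraction f implies a whole-cell fraction between w × f and w × f + 1 − w. If w were 0.4 and f were 0.9, that would span 0.36 to 0.96, leaving the majority form undecided.

So I'll also request a broad-beam spectrum of intact frozen cells, with matching copper foil calibration, standards and damage checks. The nanoprobe fits will be reported as local, and my supervisor's answer will rest on the bulk spectrum.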